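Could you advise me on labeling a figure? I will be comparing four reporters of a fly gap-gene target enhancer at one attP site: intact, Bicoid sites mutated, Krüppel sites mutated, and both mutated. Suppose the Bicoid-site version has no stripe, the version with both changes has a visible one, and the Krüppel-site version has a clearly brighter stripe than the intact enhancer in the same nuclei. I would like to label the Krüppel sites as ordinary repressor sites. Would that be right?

Yes, on those readings it would. The deciding result is the brighter stripe in the Krüppel-site single mutant.

A rescue needs a different reading when the second mutation restores lost expression but gives no increase in the otherwise intact enhancer. That is the case for even-skipped stripe 2+7 reporters in fly embryos. Mutating Hunchback sites alone slightly lowers stripe 2, yet it brings the stripe back after mutation of predicted Caudal sites has abolished it. There, the sequences at the Caudal sites hold Hunchback repression in check.

Your Krüppel sites would be repressing even with the Bicoid sites present. Removing that repression raises output, which is enough to explain why the silent reporter becomes visible again. You have no need to propose a blocking relationship, and your four lines already cover the necessary comparisons.

Quantify the stripe at matched stages and plot all four genotypes together. Put the Krüppel-site mutant beside the intact enhancer so readers can see the increase, and label those sites as repressor sites, as you intended.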